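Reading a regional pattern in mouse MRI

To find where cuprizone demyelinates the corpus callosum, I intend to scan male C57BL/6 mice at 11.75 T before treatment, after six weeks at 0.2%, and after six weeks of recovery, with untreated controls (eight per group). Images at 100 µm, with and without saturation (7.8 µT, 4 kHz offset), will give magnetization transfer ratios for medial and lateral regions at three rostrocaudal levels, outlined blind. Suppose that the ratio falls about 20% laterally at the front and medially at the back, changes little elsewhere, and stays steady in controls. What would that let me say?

If this map proved wrong despite steady controls, I would look for something that happens only in treated mice, since the controls already cover ageing and scanner drift.

My first suspect would be changing anatomy. The callosum is only a few 100 µm pixels thick, so thinning or ventricular enlargement could mix fluid into an outline, even one drawn blind. But a 20% fall would require roughly a fifth of the region's signal to come from newly included fluid. Grey matter has a substantial ratio of its own and could hardly produce that drop. Such contamination should be visible, and I could check it by keeping only central pixels, so I think it an unlikely explanation.

Next I would suspect the tissue itself, because oedema and gliosis also lower the ratio. They probably contribute, but six weeks of 0.2% cuprizone reliably causes substantial demyelination in these mice, and the glial response largely accompanies it. To mislead me about location, those changes would have to produce most of the fall where myelin was intact. That is unlikely, and the pattern fits the known vulnerability of the caudal medial and rostral lateral callosum.

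I would therefore say that cuprizone causes regionally selective damage, most likely demyelination, concentrated laterally at the front and medially at the back. I would not translate the fall into 20% myelin loss or declare the other regions completely spared. A rebound after recovery would support remyelination, and myelin staining at matching levels would confirm the interpretation.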